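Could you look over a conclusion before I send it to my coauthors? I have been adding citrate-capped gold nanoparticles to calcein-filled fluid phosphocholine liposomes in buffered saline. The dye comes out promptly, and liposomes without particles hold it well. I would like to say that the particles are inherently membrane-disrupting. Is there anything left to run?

Yes, run the assay with sucrose replacing the NaCl. Such particles can bind and bend these membranes in low salt while releasing almost nothing, yet cause leakage in saline. Your control shows that salt alone is harmless, but cannot show whether gold needs it.

Divide one liposome batch between saline and sucrose, with the same buffer and pH, both osmotically matched to the liposome interior. Follow each with and without an equal gold dose. Release in both means added salt is unnecessary. Release confined to saline means your claim should become "salt-dependent leakage".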